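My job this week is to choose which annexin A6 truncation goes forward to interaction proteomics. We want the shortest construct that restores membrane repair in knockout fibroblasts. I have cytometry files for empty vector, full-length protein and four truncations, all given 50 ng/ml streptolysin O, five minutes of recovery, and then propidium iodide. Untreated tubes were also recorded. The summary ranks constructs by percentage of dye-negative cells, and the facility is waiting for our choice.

My choice depends on what "negative" means in that summary. If it means below the valley, it could include cells that still leak a little. A weak construct would then pass as a full rescue, and we would spend the proteomics budget on a protein missing something important. I'll first lay each histogram over its untreated partner and look for a rightward drift of the dim peak or cells between the peaks.

Even clean overlays won't settle it, because such a light wound with five minutes to heal may be easy for every construct. I need another run before ranking them.

I'll bind toxin on ice for five minutes at 0, 50, 100, 175 and 300 ng/ml, adjusting if our batch requires it. Cells get 90 seconds at 37 °C with calcium and go straight back on ice. A second set gets five minutes, to show whether poor rescue is merely slow. Dye goes in last, for five minutes in every tube.

My cutoff will be the 99th percentile of each line's living untreated cells, frozen across doses. Calling the percentage above it P with toxin and P₀ without, I'll score incomplete resealing as 100 × (P − P₀)/(100 − P₀).

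I also need calcium-free tubes, including a dose below saturation, so that a line that is harder to wound doesn't win by accident. Their peak defines bright, letting me list bright cells, intermediate cells and dim medians separately.

I'll pick the shortest construct that tracks full-length protein at doses where full-length cells are just beginning to fail, provided empty vector is clearly worse there. The evidence for this design is slim and other groups' results are mixed, so I'll image attached cells carrying my candidate and both controls before contacting the facility.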